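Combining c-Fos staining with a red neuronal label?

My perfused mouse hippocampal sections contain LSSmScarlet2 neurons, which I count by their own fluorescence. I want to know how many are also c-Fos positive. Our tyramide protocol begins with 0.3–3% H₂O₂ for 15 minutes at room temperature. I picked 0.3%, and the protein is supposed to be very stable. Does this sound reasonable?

LSSmScarlet proteins can lose all their fluorescence in 0.3% peroxide within 15 minutes, and resistance to acid or denaturants doesn't protect them. Skip that block and detect c-Fos with a far-red fluorescent secondary.

If you need tyramide, try it unblocked, checking background on a section without HRP conjugate. Develop briefly, because that buffer also contains a little peroxide and no safe dose is known. On a spare section, image the same neurons before and after staining at identical settings, and confirm that the dim ones remain countable.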